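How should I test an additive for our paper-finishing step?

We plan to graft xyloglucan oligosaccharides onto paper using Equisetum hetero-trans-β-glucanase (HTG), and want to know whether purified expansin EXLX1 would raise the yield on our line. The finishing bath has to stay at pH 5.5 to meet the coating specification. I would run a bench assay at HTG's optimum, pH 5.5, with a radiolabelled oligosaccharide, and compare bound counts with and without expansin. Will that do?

Yes, run it at 5.5. Testing only at the optimum misleads people who want to know whether EXLX1 can help HTG at all. In vitro, its stimulation is strongest at pH 4.5, moderate at 6–6.8 and insignificant at 5.5, so they need pH values on both sides. Your bath has to stay at 5.5, however, and you could not use a gain found anywhere else.

1. Prepare mock mixtures, including your paper, and adjust the succinate stock until the measured final pH is 5.5.
2. Find an HTG dose and an incubation time, up to 24 hours, over which product accumulates linearly.
3. Cut 20 mg pieces of paper, allowing three with expansin, three without, and extras for blanks with inactivated HTG. Alkali pretreatment gives much higher activity, but use paper in the state in which your line will receive it.
4. Soak each piece with 20 µL of phosphate-buffered saline, with or without 0.4 µg EXLX1. Since your protein is purified, its buffer is a suitable control.
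5. Add 10 µL containing HTG, 1 kBq labelled oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate. The treated pieces now have 0.013 mg/mL expansin.
6. Incubate at 22°C for your chosen time, and stop with formic acid.
7. Wearing face protection and using alkali-resistant vessels, wash in 6 M NaOH for 12 hours at 20°C and then one hour at 100°C.
8. Rinse overnight in running water, dry, count and subtract the blanks.
9. Report the expansin mean minus the control mean, and the ratio of the two.

Expect little or no gain, which would be the correct answer for your bath. Unless the difference at 5.5 is large enough to pay for the extra protein, leave EXLX1 out of the process.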